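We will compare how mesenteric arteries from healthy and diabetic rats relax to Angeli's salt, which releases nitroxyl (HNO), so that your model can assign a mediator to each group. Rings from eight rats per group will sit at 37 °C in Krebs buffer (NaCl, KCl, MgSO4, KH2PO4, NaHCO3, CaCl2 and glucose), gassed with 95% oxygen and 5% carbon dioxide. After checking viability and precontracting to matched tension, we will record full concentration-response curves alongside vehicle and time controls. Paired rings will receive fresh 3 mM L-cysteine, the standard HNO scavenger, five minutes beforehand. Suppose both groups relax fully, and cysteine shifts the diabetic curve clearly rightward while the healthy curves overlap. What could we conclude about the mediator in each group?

The tempting reading is that HNO relaxes the diabetic arteries while something else relaxes the healthy ones. That requires the bath to deliver only HNO, and cysteine to do nothing except remove it.

Incomplete scavenging alone would not explain the overlap. If cysteine caught ninety percent of the HNO, you would need ten times more donor, giving an obvious shift in both groups. Angeli's salt also releases nitrite, but that is a weak dilator in oxygenated buffer at pH 7.4 and should matter only near the top of your curves.

Conversion to nitric oxide is more serious. Krebs salts carry trace copper, your recipe has no chelator, and copper oxidises HNO to NO, as can tissue enzymes such as superoxide dismutase. Oxygen regenerates the oxidised copper, so a little goes a long way. Converting just one percent of a micromolar dose yields up to ten nanomolar NO, enough to relax an artery. Both groups may therefore be responding to a mixture created partly by your buffer.

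Cysteine then changes more than the HNO supply. It binds and reduces copper, can prolong NO activity through nitrosothiol formation, and generates peroxide as it oxidises. At 3 mM, even minor side reactions can rival the donor concentration. In healthy rings, enhanced NO activity could offset the lost HNO and leave the curves overlapping. In diabetic rings, where extra superoxide tends to destroy NO, that compensation could fail and expose a shift. The same starting mixture could thus produce your whole pattern, and vehicle and time controls would not reveal it.

I am fairly sure these curves cannot support assigning different mediators. The diabetic shift is consistent with an HNO contribution, while the healthy mediator remains unidentified, with HNO still possible. Before labelling either group, run the comparison with a metal chelator such as DTPA in the buffer, and add rings treated with the NO scavenger carboxy-PTIO, both alone and together with cysteine.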